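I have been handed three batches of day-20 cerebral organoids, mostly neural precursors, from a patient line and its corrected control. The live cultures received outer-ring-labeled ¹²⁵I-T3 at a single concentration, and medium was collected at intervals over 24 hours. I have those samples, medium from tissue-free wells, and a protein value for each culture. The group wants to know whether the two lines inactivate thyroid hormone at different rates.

I should run the saved medium through chromatography with radiation detection and quantify labeled T2, as usual.

The age of these organoids would worry me if we had supplied T4 to measure deiodinase-2. Young organoids can contain that enzyme yet release no detectable T3, perhaps because they retain or destroy it, so that question calls for a sonicate. Our tracer, however, is T3. I am following its breakdown by deiodinase-3, and organoids this young do release the resulting T2.

For each sample, I will take the fraction of counts in T2, subtract the tissue-free value, multiply by total pmol T3 supplied, and divide by mg protein and hours. This reaction leaves the outer-ring label on the product, so nothing needs doubling. I will use the interval over which T2 rises linearly, average the cultures within each batch, and compare the lines using those batch values.

My report will call the result inactivation by intact organoids, since a difference could reflect T3 uptake as well as enzyme activity.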